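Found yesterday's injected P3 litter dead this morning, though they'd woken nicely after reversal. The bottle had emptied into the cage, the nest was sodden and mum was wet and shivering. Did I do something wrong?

Almost certainly not. The flood is by far the likeliest cause, because P3 pups cannot keep themselves warm and a soaked nest kills them within hours, injected or not. Waking well doesn't by itself clear the anaesthetic, but delayed deaths after reversed medetomidine, midazolam and fentanyl are mainly a concern in mice under about 48 hours old. Yours were older, and anaesthetising pups would not leave their mother wet and shivering. I'm sorry, it's a horrible thing to find.

1. Look after the dam now. Dry her, move her to a dry cage half on a heat pad with nesting material and softened food, and have the vet see her today. Make sure the pups really are dead, since chilled neonates can look it, and ask the vet about rewarming if in doubt.
2. Photograph the cage and keep the bottle. Fill and invert it to check for a crack, bad seal or stuck spout. Bedding pushed against the spout can also wick a bottle dry, as can a badly seated cap.
3. Report it as a cage flood, recording the procedure, recovery and last check. Refrigerate the bodies in case the vet wants them. Milk in their stomachs would show they fed after reversal.

Next time, keep your protocol as it is. After replacing the cage, check that the bottle has stopped dripping and the nest is clear of the spout, then look again for dry bedding and milk spots before going home.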